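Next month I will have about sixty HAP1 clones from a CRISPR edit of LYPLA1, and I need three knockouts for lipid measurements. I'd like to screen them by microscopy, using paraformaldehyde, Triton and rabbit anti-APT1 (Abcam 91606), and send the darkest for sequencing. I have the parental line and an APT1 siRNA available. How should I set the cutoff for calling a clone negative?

A cutoff is useful only once parental cells give a specific signal. Triton staining can miss APT1 in HAP1, so unedited clones could look just as dark as knockouts. Experience varies among labs, which makes a pilot worthwhile.

Fix and quench parental cells with and without knockdown. Process half with Triton and half by antigen retrieval. For the latter, incubate for 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA at pH 9.0, trying room temperature, then heat the immersed coverslips for 5 minutes at 95°C. Wash, block overnight in 0.5% BSA, and use your antibody at 1:500 alongside mouse anti-TOM20. Expect the retrieved signal to be mainly mitochondrial. Don't look for the Golgi and plasma membrane pattern, which an mCitrine tag causes.

Screen with Triton if knockdown removes its signal, or with retrieval if only that passes. Should neither pass, verify expression and depletion by blot and try another antibody.

Include both controls in every batch, place the cutoff between them, and sequence the clones below it.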